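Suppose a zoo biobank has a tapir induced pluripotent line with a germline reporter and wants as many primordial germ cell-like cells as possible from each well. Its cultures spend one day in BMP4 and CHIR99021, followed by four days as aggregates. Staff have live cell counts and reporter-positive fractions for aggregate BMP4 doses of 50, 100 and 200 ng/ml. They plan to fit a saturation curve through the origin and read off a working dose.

A day 4 count reflects signals received in both culture stages, while the dose axis records only the second.

Let d be the aggregate dose and f(0) the fraction specified with preinduction as the only added BMP4. Then f(d) = f(0) + G(d) − L(d), where G and L are the fractions gained and lost through further BMP4.

A saturation curve through the origin assumes that f(0) is zero and that losses never outgrow gains. Dependence on BMP guarantees neither, because these cells already received BMP4 with a WNT agonist. If L exceeds G at every positive dose, the best fraction lies at d = 0.

It follows that zero must be measured as a fully replicated candidate, alongside low doses and the existing ones. Gates must come from undifferentiated and reporter-free cells, since gating against zero-dose aggregates erases f(0) by definition.

With N(d) live cells per aggregate, yield is Y(d) = f(d) × N(d). Choose using both f and Y, and confirm germline markers in sorted cells.

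This argument only shows that zero can win. Experimental support is sparse, so repeat the series for each tapir clone.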